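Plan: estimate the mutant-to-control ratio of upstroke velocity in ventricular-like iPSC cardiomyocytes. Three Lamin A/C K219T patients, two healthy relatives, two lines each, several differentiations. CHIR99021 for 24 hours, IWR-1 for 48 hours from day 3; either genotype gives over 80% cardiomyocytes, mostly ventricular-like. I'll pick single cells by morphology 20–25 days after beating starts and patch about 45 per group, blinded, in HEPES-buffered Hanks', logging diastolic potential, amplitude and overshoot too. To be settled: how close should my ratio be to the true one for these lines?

The ratio should be approximately unbiased and probably within about 20–30% of the true value for these lines, as a rough 95% range.

Upstroke velocity varies widely among iPSC cardiomyocytes. Assuming a cell-to-cell coefficient of variation near 50%, 45 cells give each group mean a standard error of about 7.5%, and the ratio one of about 11%. That is roughly ±20% at 95% confidence, somewhat wider once differences between differentiations are included. A true ratio of 0.60 would usually come out between about 0.45 and 0.75.

Morphology is an imperfect guide to subtype, so a few pacemaker-like cells with slow upstrokes may be patched. To create a false deficit, they would have to be much more common in the mutant sample. Both genotypes give mostly ventricular-like cultures under the same protocol, and selection is blinded, so a similar small admixture lowers both means by about the same proportion and largely cancels. Even 10% in one group against 5% in the other would shift the ratio by only about 5%, well inside the sampling error. The logged diastolic potential, amplitude and overshoot will also make such cells recognisable.

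Go ahead as planned. Spread recordings across lines and differentiations, and report the ratio with a confidence interval that accounts for that grouping. The design should resolve a reduction of a third or more, though a 10% difference would be lost in the noise.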